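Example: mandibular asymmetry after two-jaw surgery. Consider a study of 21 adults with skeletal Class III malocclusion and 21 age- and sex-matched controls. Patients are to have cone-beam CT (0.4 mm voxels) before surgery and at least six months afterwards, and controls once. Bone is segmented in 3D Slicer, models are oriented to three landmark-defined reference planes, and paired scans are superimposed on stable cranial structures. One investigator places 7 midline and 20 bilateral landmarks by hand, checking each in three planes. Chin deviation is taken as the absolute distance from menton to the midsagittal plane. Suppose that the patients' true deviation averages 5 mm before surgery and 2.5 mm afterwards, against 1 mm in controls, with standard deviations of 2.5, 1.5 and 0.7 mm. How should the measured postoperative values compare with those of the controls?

Let's put the true comparison on the board first. Patients average 2.5 mm after surgery and controls 1 mm, a gap of 1.5 mm. With 21 per group and standard deviations of 1.5 and 0.7 mm, the standard error of that gap is about 0.36 mm, so the gap is roughly four standard errors.

Could hand placement of landmarks hide it? With 0.4 mm voxels and checks in three planes, we would roughly expect half a millimetre of side-to-side error at menton. The midsagittal plane has its own uncertainty, which grows with distance down to the chin, so let's allow 0.7 to 1 mm overall. Random error adds in quadrature, and even 1 mm raises the standard deviations to no more than about 1.8 and 1.2 mm, giving a standard error below 0.5 mm. We would need errors approaching 2 mm to lose the difference, which is unlikely with one investigator following this procedure.

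We should also notice that we are taking absolute distances, so noise pushes values near zero upwards. This affects controls more than patients. For the errors we have allowed, the control mean might rise by roughly 0.2 to 0.3 mm and the patient mean by 0.1 mm or less. That narrows the gap slightly, and it could neither create the gap nor plausibly erase it.

We therefore expect the measured postoperative deviation to remain clearly greater than that of the controls, at about 2.5 to 2.6 mm against roughly 1 to 1.3 mm. The difference should be around 1.3 to 1.5 mm and will very probably be statistically significant, although individual patients will overlap with controls. We would read this as surgery halving the chin deviation from 5 mm while leaving real residual asymmetry.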